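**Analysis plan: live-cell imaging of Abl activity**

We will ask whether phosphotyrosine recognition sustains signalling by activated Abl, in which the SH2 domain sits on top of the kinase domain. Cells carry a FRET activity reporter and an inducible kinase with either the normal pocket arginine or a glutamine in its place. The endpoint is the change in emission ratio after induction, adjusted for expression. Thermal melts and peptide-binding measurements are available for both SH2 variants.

Interpretation will depend on a structural control, because the reporter cannot distinguish lost recognition from a disturbed activating contact, and melting curves can miss the latter. Before analysing images, we will acquire matched, ligand-free ¹H-¹⁵N HSQC spectra of both labelled domains. Residues whose peaks vanish or move about two standard deviations beyond background will be located on active Abl, since autoinhibited Abl uses another contact. If they cluster solely in the pocket, a reduced response will count as support for ligand dependence. If they include interface residues, we will report the comparison as potentially confounded.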